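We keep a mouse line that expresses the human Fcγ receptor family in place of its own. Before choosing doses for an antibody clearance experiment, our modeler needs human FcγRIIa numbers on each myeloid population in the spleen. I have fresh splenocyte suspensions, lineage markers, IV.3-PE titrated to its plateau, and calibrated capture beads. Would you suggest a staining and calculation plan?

Pre-block human FcγRIIb in every counting tube with unlabeled, aglycosylated 2B6 N297Q. Your mice express that receptor too, and plateau concentrations of IV.3 bind it, inflating the counts most where IIb outnumbers IIa. Neither ordinary Fc block nor background subtraction removes that signal, while backing off the antibody sacrifices saturation.

Work on ice with azide in the buffer. Apply an Fc block that you have confirmed preserves detection, followed by 2B6 at 10 µg/mL for around 15 minutes. Add IV.3-PE and lineage markers directly, allow around 20 minutes, and wash cold.

Stain anti-mouse beads in the same session at the same IV.3 concentration, confirming that they also saturate. Convert fluorescence using a log-log fit of capacity against signal, and deduct the converted fluorescence-minus-one value. Give your modeler binding sites per cell, noting that receptors could be up to twice as numerous.

Findings differ between labs, and expression in mice need not match ours. Compare splenic B cells with and without 2B6, increasing it until they approach background, and confirm that cells bearing mainly IIa keep their signal.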